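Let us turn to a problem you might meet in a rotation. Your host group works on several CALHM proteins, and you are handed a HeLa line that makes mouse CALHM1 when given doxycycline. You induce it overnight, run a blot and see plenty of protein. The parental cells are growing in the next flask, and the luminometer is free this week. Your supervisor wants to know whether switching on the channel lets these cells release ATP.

The familiar test is to take away extracellular calcium briefly. Before using it, ask which family member you have. With CALHM6, that test comes up empty despite good expression, probably because the protein waits inside the cell until it is recruited. For that channel you would stimulate macrophages with poly(I:C) and LPS for three hours in normal medium, with ARL 67156 protecting the ATP.

But your cells make CALHM1. It gets to the plasma membrane, where external calcium helps hold it shut. So go ahead and remove the calcium.

First, seed the inducible and parental cells at equal density, and treat both with doxycycline overnight so that the drug cannot explain a difference.

Second, rinse them gently in warm buffered saline containing calcium and magnesium. Rough pipetting can release ATP all by itself.

Third, give half the wells of each line that same saline, and give the others an equal volume of calcium-free saline containing 5 mM EDTA at the same pH. Leave them for 20 minutes at 37°C.

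Fourth, collect the liquid and spin it gently, because chelation loosens cells and you want none in your sample.

Fifth, measure ATP by luciferase, with a standard curve in each saline. Remember that EDTA also binds the magnesium that luciferase needs, so make sure the final reaction has magnesium to spare.

Sixth, test the same samples for LDH, which will tell you whether cells have burst.

Finally, do the subtraction. For each line, take ATP with EDTA minus ATP with calcium. Then take the inducible line's increase minus the parental increase. If that number is reproducibly positive across independent cultures, and LDH stays low, you can tell your supervisor that these cells show CALHM1-dependent ATP release.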